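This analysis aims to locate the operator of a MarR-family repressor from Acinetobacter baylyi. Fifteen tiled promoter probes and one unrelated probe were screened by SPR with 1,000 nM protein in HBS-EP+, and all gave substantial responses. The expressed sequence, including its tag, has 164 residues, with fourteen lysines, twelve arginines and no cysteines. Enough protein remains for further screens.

Uniform binding calls for an initial test with DTT when a repressor has a cysteine that could link its dimers through disulfides. This construct has none, so we will proceed with ordinary optimization without reductant.

We will rescreen at 10 and 100 nM, then raise the salt or add competitor DNA if the unrelated probe still binds. We will also check for aggregation and binding to the reference surface. Reference-subtracted responses will be normalized to each probe's expected capacity, and probes that clearly exceed the control will be truncated and aligned to locate the operator.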